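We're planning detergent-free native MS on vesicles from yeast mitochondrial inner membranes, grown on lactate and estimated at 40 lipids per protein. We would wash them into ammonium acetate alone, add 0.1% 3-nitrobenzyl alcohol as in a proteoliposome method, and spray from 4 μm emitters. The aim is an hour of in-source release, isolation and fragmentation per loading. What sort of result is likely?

Your method comes from a material with very different proportions. Conditions developed for something dilute in its matrix may supply more force than a concentrated version needs, while ignoring the troubles that crowding brings.

Proteoliposomes have up to 1,000 lipids per protein. Your estimate instead resembles bacterial membranes, whose vesicles are prone to aggregation and need only mild supercharging, probably because there is so little lipid to shed. You may well see complexes, but I suspect that the signal won't last the hour, leaving weak fragment spectra and an inventory that is too short. That is an extrapolation from one bacterial system, and it doesn't establish that your stronger agent will fail.

I would choose the supercharger by lipid-to-protein ratio and try plain glycerol first. Though usually washed out, it gives bacterial vesicles enough charging for in-source release while keeping the spray steady. Split one preparation at about 300 μg/mL protein in 500 mM ammonium acetate. Give one portion 5% (v/v) glycerol, another your planned additive, and a third neither. With matching emitters and settings, count the complexes resolved without collision-cell activation and time each spray. If the bacterial behaviour carries over, glycerol should beat the additive-free portion and run for the full hour. Adopt it if it also serves you at least as well as the stronger agent.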